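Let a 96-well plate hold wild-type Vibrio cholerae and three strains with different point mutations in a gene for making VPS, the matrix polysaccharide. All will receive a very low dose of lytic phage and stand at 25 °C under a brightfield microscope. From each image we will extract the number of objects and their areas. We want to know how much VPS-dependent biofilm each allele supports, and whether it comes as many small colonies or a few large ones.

Run a phage-treated ∆vpsL strain through the pipeline, and exclude whatever it forms before measuring the alleles. The reason follows from how objects get counted.

With at least one phage, cells that cannot make VPS form aggregates that wild type does not. The number of detected objects of area a is therefore n(a) = b(a) + p·g(a), where b counts biofilms, g counts aggregates, and p is the fraction of those aggregates entering the mask. Counting everything assumes the second term vanishes. That may hold, since their optical properties are reported to keep them out of one pipeline, though it also filters by size.

In ∆vpsL, b is zero, so its score reveals the second term directly. Image it and wild type throughout the run, and inspect the masks. If the null scores near zero relative to wild type, keep all objects. Otherwise, choose a cap c above wild-type biofilms and below the null's aggregates, and sum a·n(a) only up to c in every well. If no such c exists, label matrix.

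Compare the alleles once the null's sum is near zero and wild-type colonies remain counted.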